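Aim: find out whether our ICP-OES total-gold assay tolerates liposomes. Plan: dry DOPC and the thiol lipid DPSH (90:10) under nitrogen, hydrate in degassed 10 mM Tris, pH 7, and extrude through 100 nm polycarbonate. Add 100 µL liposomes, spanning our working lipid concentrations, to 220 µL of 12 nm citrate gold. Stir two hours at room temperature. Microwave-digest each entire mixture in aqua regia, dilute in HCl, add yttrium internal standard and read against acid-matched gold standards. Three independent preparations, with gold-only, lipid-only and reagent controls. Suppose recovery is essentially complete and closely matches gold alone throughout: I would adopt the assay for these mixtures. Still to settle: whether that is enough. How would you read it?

The thiol lipid is my first concern, because DPSH can bind gold strongly and could produce aggregates that settle or cling to surfaces. That would matter if you sampled an aliquot or a supernatant. Here each entire mixture is digested, and microwave heating in aqua regia should both dissolve 12 nm particles and oxidize the thiols. Dilution in HCl then keeps the gold in solution as its chloride complex. Any appreciable amount left on the mixing vessel would have lowered recovery.

Next I wonder whether the digests behave like the standards in the plasma. They contain phosphorus, sulfur, a little sodium and perhaps residual carbon, which acid matching does not reproduce. Yttrium should correct changes in sample delivery, but it need not track gold's excitation perfectly. However, a lipid effect should grow with lipid concentration, and your recovery stays flat across the working range. An enhancement that happened to offset a loss at every concentration seems very unlikely. The lipid-only control would also reveal any background emission at the gold wavelength.

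Could the mixtures and the gold-only control agree because both lose the same fraction? Agreement alone would allow that, but recovery is also essentially complete against separately prepared solution standards, which would not share a digestion loss. The reagent control covers contamination that might otherwise make up a shortfall.

Digestion does erase the distinction between free, bound and aggregated gold, but you are asking only for the total, so that costs you nothing.

I would read the supposed result as enough and adopt the assay as planned. I am confident that the risk of meaningful liposome interference is low for total gold in these whole mixtures, at this composition and over the concentrations tested.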